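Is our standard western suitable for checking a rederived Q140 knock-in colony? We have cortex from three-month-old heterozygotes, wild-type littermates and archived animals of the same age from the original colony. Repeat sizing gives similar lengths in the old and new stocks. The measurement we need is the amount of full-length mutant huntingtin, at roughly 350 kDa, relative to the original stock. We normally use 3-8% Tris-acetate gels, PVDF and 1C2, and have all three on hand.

Yes, your usual protocol suits this job. Trouble with 1C2 and PVDF can arise when the target is exon 1-sized huntingtin at endogenous levels. That calls for mEM48, nitrocellulose and a repeat-matched exon 1 control, since a 140Q fragment runs near 50 kDa on Tris-glycine gradients but near 100 kDa on Tris-acetate. You are measuring the full-length protein, which 1C2 detects and PVDF retains.

1. Homogenize equivalent pieces of cortex in cold RIPA with protease inhibitors, treating both colonies identically, and measure the protein concentration.
2. Run a dilution series of archived lysate to find a loading amount that gives a proportional signal.
3. Denature equal amounts in reducing sample buffer and separate them on your Tris-acetate gel with a high-range ladder. Put several animals from each colony and a wild-type sample on every gel.
4. Activate the PVDF in methanol and use a wet transfer suited to large proteins. Image a total-protein stain to check evenness and record loading.
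5. Block, apply 1C2 at your established dilution, wash, and add an anti-mouse secondary. Wash again and image without saturation.
6. Identify the high band shared with the archived knock-ins. It should be absent from wild type, because 1C2 strongly favors expanded glutamine tracts.
7. Subtract background, divide each band by its lane's total-protein signal, and express the result relative to the original colony's mean on that blot. Treat each mouse as one replicate.

Your similar repeat lengths help, because 1C2 signal depends on tract length as well as protein amount. Experience with huntingtin antibodies and membranes is mixed between labs, so check that the archived positive is clear and the wild-type lane is blank at that position. If they are, go ahead with the comparison.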